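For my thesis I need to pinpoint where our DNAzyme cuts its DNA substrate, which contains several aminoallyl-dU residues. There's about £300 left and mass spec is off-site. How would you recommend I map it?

I'd run the cleavage product on a sequencing gel beside Maxam–Gilbert ladders made from the same end-labelled, modified substrate. Their fragments carry the same aminoallyl groups, so the mobility shifts match, and it should fit your budget if labelling and imaging are available locally.

Label the 5′ end with T4 polynucleotide kinase and phosphorus-32, or use an existing fluorescent label. Avoid NHS dyes, which would also label the aminoallyl groups. Make A+G with formic acid and G with DMS, then cleave in 1 M piperidine at 90 °C for 30 minutes, leaving most strands intact. Run these on a 15 to 20% urea gel with uncut substrate, a reaction time course, an inactive DNAzyme control and substrate treated with piperidine alone.

Unlike thymine, aminoallyl-dU (X) cleaves in both reactions, so read the ladders as A+G+X and G+X, or you'll misnumber the cut. Its band strength is uncertain, so check the pattern against your sequence. If in doubt, compare ladders from an ordinary dT version, which should lack those bands.

Each ladder fragment ends one nucleotide before the named base and carries a 3′ phosphate. Your product may instead have a 3′ hydroxyl and run slower, so treat portions of product and ladder with kinase, without ATP, at pH 6 to remove those phosphates. A product shift indicates a phosphate, and comigration after treatment identifies the site.

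If it remains between bands, suspect a sugar remnant and see whether piperidine shifts it. Labelling the 3′ end as well reveals whether a nucleotide is lost. Keep the remaining money for one off-site mass measurement on desalted, nonradioactive products if ambiguity remains.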